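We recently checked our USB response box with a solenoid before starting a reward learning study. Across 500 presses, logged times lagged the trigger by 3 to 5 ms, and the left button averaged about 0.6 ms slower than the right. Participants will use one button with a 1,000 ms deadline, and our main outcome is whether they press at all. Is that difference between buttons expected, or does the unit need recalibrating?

That difference is unremarkable, and the unit doesn't need recalibrating. A lag of 3 to 5 ms with only 2 ms of spread is good performance for a USB response box.

Two buttons rarely register at exactly the same moment. Their switches differ slightly in travel, and moving the solenoid between them can change when the plunger makes contact. Either could account for 0.6 ms. With 500 presses the difference may well be statistically significant, but that just reflects how precisely you measured it.

For your study it has no practical consequence. Participants use one button, so the difference between buttons never enters a comparison between conditions. The overall lag could only change whether a press counts if it landed within about 5 ms of the 1,000 ms deadline, which should be very rare. If you analyse reaction times too, the constant part of the lag cancels between conditions, and the jitter is tiny beside human variation of tens of milliseconds or more.

Pick whichever button is more comfortable, use it for everyone and note the measured lag in your methods. You're ready to start collecting.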